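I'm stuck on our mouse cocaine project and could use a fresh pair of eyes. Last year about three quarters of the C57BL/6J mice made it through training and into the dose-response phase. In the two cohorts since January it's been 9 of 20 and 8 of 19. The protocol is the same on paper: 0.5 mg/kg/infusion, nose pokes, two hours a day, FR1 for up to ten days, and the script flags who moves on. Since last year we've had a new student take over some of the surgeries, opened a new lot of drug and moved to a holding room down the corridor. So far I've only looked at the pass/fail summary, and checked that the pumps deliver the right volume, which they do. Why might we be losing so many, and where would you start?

My best bet is catheter failure with the change of surgeon, but start with the failed mice's daily records, because the flag can hide quite different problems.

- If responding rises and then collapses, or failures cluster by surgeon, suspect catheters. Test patency with a short-acting anesthetic, and have your experienced surgeon check placement and supervise.
- If intake looks healthy, see which rule they miss. Rerun last year's files through today's script, and correct any changed threshold.
- If responding is low throughout with patent lines, check the new room's light cycle and noise, and restore last year's conditions.
- If even passers have shifted their intake, check the cocaine calculations and compare lots.

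Keep the failures on study meanwhile, since patent slow learners may only need a few more sessions.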